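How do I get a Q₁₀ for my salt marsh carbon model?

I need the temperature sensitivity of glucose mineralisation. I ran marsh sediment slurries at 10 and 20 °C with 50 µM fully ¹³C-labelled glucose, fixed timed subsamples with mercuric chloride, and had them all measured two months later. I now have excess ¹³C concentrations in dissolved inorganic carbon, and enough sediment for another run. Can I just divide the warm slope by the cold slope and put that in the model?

That ratio is Q₁₀ only if the vials stopped changing when you sampled them. Sediment microbes sometimes keep respiring despite heavy mercury dosing. Your glucose carries 300 µM labelled carbon, so converting a tenth on the shelf would add 30 µM. Cold bottles probably leave more glucose in their late samples, and inflation there would shrink Q₁₀. Inflated early points lower a slope, so you cannot count on errors cancelling.

Enriched time-zero vials would be a warning, but your present data cannot verify the series. Use the spare sediment:

1. Whenever you fix a vial, starting at zero, immediately freeze a matching unpoisoned aliquot.
2. Measure labelled and native glucose in those aliquots.
3. Require excess ¹³C ≤ 6 × (starting labelled glucose − labelled glucose left). Discard and report values that break this rule beyond combined measurement error.
4. Fit the remainder, allowing for withdrawals, headspace and dilution, and divide by glucose's labelled fraction.
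5. Divide the 20 °C rate by the 10 °C rate.

The screen misses small failures, and nobody knows how common failures are. Beforehand, add label to fixed water from live slurry and read replicates immediately and after your intended delay. Any rise calls for better fixation or shorter storage.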